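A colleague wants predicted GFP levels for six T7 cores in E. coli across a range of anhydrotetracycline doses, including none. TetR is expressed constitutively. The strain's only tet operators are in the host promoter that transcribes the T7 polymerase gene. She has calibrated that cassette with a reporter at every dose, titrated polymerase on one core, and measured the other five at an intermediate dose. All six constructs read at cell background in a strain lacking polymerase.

My first thought is whether the off states need special treatment. When a repressor sits on the T7 promoter itself, some output survives however much repressor is supplied. That residue scales with polymerase level T divided by the core's activation constant K_A, so ordinary binding models overstate repression for strong cores.

Here, though, the operators are all at the polymerase gene. TetR never competes with polymerase at the GFP promoters. It only sets how much polymerase the cell makes, and her calibration already measures that, including basal expression without inducer. There is no operator leak coefficient to estimate for these cores.

I will use the usual activation curve, G = β + αx^m/(1 + x^m), with x = T/K_A. The reference titration gives background β, maximum α, exponent m and that core's K_A. After confirming that the intermediate dose is subsaturating, I will solve for the other five K_A values. Then I can insert the calibrated T for each dose and send her the predictions, plotted on a log scale so the low values are readable.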